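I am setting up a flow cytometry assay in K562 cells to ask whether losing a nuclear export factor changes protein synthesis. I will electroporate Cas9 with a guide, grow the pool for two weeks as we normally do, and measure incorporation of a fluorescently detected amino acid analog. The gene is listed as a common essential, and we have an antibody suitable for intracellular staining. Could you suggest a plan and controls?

Move the assay much earlier, and let a short time course set the day. Once the existing protein decays, cells lacking an essential factor stop growing or die. Unedited cells and those with harmless edits keep multiplying. The negative fraction therefore rises and then falls, and a two-week pool may look almost normal.

Electroporate a parallel culture with a guide against a neutral locus. Sample both daily for about a week. Each day, use counting beads and a viability dye to obtain absolute live cell numbers, correcting for any splits, and stain for the export factor. Multiply the live count by the negative fraction to see how many useful cells you have. Percentages alone will not show the population shrinking.

Run the synthesis assay on the first day when most live cells lack the factor and counts remain near the control. Resist waiting for a cleaner negative peak, since those cells may be dying by then. Include the antibody in every assay so that you can gate on depleted cells and check each electroporation.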